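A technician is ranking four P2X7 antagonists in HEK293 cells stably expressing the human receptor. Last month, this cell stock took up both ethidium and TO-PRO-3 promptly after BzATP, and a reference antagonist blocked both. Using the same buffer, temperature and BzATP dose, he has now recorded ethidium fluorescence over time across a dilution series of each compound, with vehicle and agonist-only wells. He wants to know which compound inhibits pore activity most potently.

**1. When can ethidium give a misleading picture of pore activity?**

It can mislead when nobody has established that the cells form the large pore. Being small, ethidium can enter cells that exclude bigger dyes, and a final count can conceal a late start. Uncharacterized cells therefore need a larger dye and a comparison of onset times against a pore-forming control.

**2. Does that concern apply to these recordings?**

No. This stock has already shown prompt, antagonist-sensitive entry of TO-PRO-3 as well as ethidium under the same conditions. Its large pore is validated, so ethidium alone is a reasonable readout and the existing recordings are sufficient.

**3. How should he rank the compounds?**

He should take the slope of the early linear part of each uptake trace and calculate percent activity as 100 × (test slope − vehicle slope) / (agonist-only slope − vehicle slope). He then fits activity against log concentration with a four-parameter logistic curve and reports each IC50 with its confidence interval. The lowest IC50 marks the most potent compound at this agonist dose.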